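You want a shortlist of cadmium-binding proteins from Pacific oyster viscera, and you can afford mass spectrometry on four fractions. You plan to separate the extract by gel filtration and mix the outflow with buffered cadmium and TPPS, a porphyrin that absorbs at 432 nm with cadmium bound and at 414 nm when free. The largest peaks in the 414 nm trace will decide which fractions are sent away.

**1. How could this plan leave a real binder off the shortlist?**

It assumes that released dye always appears at 414 nm. Protein samples can shift the reagent's maximum, so a fraction might bind cadmium, give little signal and never be submitted. Proteins probably bind the dye and push its absorbance to longer wavelengths, although they might instead stabilise the cadmium complex. Support for the shift is limited, and its size is unsettled.

**2. How should the fractions be located and collected?**

Put 0.1% SDS in the detection reagent, together with 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. That level can hold back the shift better than lower ones, and the mixture gives signals with this kind of extract.

Run the column at 1 mL/min in detergent-free buffer and introduce the reagent only after it, because SDS may unfold proteins. Follow protein at 225 nm and free dye at 414 nm. Then make a second run without reagent and collect 1 min fractions, allowing for tubing delay when you match them to the trace.

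**3. What must be checked before choosing the four?**

Test the fractions you intend to reject. Scan 2 µM cadmium-free TPPS from 400 to 450 nm with and without your highest protein load, both in SDS and in plain buffer. Note whether protein changes the position or height of the 414 nm peak and whether SDS brings it back. With SDS present, verify also that the Cd–TPPS blank peaks at 432 nm and that a known binder gives a positive.

If the peak is not restored or either control fails, choose fractions by ultrafiltration with ICP-MS instead. Otherwise, make a provisional choice from the trace. Because SDS may erase a metal site, test those fractions and any important silent ones without dye or detergent, and submit the four best supported.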